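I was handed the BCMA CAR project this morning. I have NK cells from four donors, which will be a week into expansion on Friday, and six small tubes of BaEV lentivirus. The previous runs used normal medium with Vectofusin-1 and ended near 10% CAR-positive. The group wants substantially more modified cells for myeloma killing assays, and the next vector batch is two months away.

My first instinct is to spend more tubes per donor, but several times the dose might only double my yield. The better thing to change is viscosity. Our medium is around 0.8 centipoise (cP), and reaching 3 cP should give about five times the CAR transduction of plain medium. BaEV suits this approach because NK cells carry plenty of its receptors.

I need a calibration before Friday, since overshooting loses benefit. I'll dilute 3% methylcellulose, roughly 56 kDa, to 0.1–0.8% and time each dilution in a capillary viscometer at 37°C. Viscosity is about 0.69 × sample time / water time. Interpolating log viscosity against concentration gives my target, which must hold after cells and vector go in.

Each 200 µL well gets 100,000 cells, vector, polymer and 100 U/mL IL-2, followed by a wash at 24 hours. I'll drop the Vectofusin-1, which becomes redundant.

I don't expect toxicity, but this rests on small in vitro work. I'll keep unthickened wells for each donor and compare viable CAR-positive counts and killing around day nine.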